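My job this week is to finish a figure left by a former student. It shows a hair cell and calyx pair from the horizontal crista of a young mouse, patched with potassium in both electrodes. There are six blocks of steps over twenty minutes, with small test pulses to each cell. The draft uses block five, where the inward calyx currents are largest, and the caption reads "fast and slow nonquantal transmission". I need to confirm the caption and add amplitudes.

The draft shows only the calyx, so I cannot tell whether the hair cell survived until block five. With the seal gone, depolarizing commands could have driven K+ straight out of the pipette and produced both components. Large, orderly responses prove nothing.

I will pull up block five's hair cell channel with leak subtraction off. Does the test pulse still charge a membrane capacitance? Do larger steps still activate currents nonlinearly and leave tails? Is holding voltage over holding current still above roughly 100 MΩ? If I find square currents proportional to voltage, the block is out. Comparing it with block one may also expose a partial failure.

Then I will measure the calyx jumps at both edges of the step and fit the slow phase. Matching jumps would support the artifact, as would a time constant within about 10% of the calyx's own +10 mV relaxation.

I will repeat this for all six blocks and take amplitudes only where the hair cell is demonstrably intact. If its channel was never saved, the caption cannot claim transmission.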